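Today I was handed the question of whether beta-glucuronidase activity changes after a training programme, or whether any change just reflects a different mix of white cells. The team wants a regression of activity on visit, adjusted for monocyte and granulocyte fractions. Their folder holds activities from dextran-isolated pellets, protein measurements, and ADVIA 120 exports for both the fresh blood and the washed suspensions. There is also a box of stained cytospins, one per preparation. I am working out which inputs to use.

First I must get those cytospins counted and use their fractions as my covariates. The suspension differentials look convenient, but neutrophils give up myeloperoxidase during isolation, and the ADVIA then labels some as monocytes. Monocytes carry roughly two to five times the lysosomal activity of lymphocytes, and granulocytes about two to three times, so wrong fractions would distort my adjustment.

I can still trust the baso totals, which depend on nuclei. I will multiply concentration by aliquot volume to get cells per pellet, divide activity by that number, and regress it on visit and slide fractions, allowing for repeated donors. Protein is a poor denominator because it mostly comes from red cells.

Slide counts of monocytes are imprecise, so I will request lineage-marker flow for future samples. Whole-blood fractions will do only if they agree with the slides.

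The drift is documented by just one laboratory, so I will look for leftward peroxidase shifts with unchanged baso plots. I must also report that isolation loses some lysosomal enzyme, which recounting cannot restore.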